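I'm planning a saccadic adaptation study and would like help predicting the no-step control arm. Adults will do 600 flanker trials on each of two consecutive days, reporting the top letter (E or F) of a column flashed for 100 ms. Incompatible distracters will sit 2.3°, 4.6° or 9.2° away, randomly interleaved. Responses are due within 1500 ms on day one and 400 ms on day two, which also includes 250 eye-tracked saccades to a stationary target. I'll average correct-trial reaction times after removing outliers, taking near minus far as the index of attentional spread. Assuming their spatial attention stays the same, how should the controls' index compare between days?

Your index starts as interference from the distracters, but only the part that delays a correct, retained response reaches the final number. On day one, 1500 ms allows nearly all conflict to resolve, so near distracters mostly cost time. Letter flanker responses typically take roughly 400 to 550 ms, so day two's 400 ms deadline cuts well into the normal distribution.

Follow a trial with strong interference under that deadline. The participant may respond before the conflict resolves and report the distracter, turning a delay into an error, which you discard. They may wait and miss the deadline, so that trial probably disappears too. Or they may guess correctly, contributing a fast time that carries little distance information. Outlier removal can trim the remaining slow tail further. The first two losses fall hardest on near trials, pulling their mean towards the far mean. Interleaving prevents people from setting a separate criterion for each distance, but one common deadline is enough to cause this. With an initial effect of perhaps a few tens of milliseconds, losing just 10 to 20 ms would matter, and that is quite plausible.

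Practice may also reduce interference, probably by less, and in the same direction. The 250 saccades to a stationary target should contribute little, since they provide no imposed error to adapt to.

I would expect the controls' index to be clearly smaller on day two even with unchanged attention, accompanied by faster responses and more errors and timeouts, especially at 2.3°. That would look like attentional narrowing. Use the same deadline on both days, after practice, and analyse errors and misses by distance alongside reaction times. If the 400 ms limit is essential, add a baseline under it before the saccades, and test adaptation by comparing the change between arms.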